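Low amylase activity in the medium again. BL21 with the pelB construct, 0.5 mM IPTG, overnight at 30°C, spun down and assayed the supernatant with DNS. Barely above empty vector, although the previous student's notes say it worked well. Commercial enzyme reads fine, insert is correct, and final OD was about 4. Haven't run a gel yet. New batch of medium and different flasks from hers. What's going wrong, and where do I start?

Your amylase is most likely still in the cells. PelB sends it to the periplasm, and release into the medium depends on leakage, which varies with medium and aeration.

Start by assaying the medium, an osmotic shock fraction and the soluble lysate, alongside empty vector. Run equal culture equivalents on a gel, including the insoluble pellet.

- If the activity is periplasmic, export works. Harvest by osmotic shock, or try 0.5 to 1% glycine at induction to encourage leakage. Match her flask type, fill volume and shaking speed if you can.
- If there is a strong insoluble band, expression is outrunning folding or export. Try 0.05 to 0.1 mM IPTG overnight at 18 to 20°C.
- If there is no band or activity, use a fresh transformant and fresh IPTG, inducing at OD 0.6. Check that the new medium has no added glucose and, for a T7 promoter, that the strain is BL21(DE3).
- If there is soluble protein but little activity, check the assay pH and add 1 to 2 mM calcium chloride in a nonphosphate buffer, since many amylases need it.

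Include a time zero blank for each fraction, because reducing sugars can bury a weak DNS signal, and spike commercial enzyme into spent medium to check for interference. If you just need enzyme, active soluble lysate will do.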